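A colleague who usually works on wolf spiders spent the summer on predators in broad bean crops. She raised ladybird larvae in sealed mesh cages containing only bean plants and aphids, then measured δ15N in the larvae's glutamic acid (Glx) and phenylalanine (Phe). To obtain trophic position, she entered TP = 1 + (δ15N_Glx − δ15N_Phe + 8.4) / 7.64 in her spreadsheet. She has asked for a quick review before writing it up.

First establish which animals make up the food chain, because that decides whether one enrichment value can serve for every link. Here the chain runs from beans through aphids to ladybirds, and her equation is the appropriate one.

Had she analysed her wolf spiders, it would have fallen short by roughly three quarters of a level. A spider seems to add just 1.9‰ or so to the Glx−Phe gap of its food, against the usual 7.6‰, and its step must be counted separately. Her cages held no spiders, however, and that small value should not be transferred to other predators.

The baseline is also suitable. Beans are C3 plants and there is no algal input, so the producer gap is −8.4‰, which she has correctly subtracted.

She should keep the calculation and add error bars, combining analytical error with standard deviations of 1.6‰ for the baseline and 0.6‰ for enrichment. Positions near 3 would fit a diet of aphids. With those intervals included, the work is ready to write up.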